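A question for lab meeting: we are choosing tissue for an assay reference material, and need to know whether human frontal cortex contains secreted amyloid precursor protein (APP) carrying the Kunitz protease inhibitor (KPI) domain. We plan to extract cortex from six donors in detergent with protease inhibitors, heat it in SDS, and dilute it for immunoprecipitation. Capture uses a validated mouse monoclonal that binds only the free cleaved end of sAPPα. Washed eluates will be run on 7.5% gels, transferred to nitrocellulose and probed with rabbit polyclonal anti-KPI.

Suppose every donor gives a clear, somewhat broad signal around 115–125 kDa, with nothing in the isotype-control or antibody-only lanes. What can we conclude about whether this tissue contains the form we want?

A band in this experiment has to pass two tests. The protein must be pulled down through the free end left by α-secretase, and it must then bind an antibody against KPI. Let us see whether anything other than your target could manage both.

Full-length APP with KPI is present in brain and runs in an overlapping range, but its cleavage site is buried in a continuous chain, so the validated capture antibody should ignore it. Likewise, sAPPβ has the wrong end. The related protein APLP2 is a more serious candidate, because it has a similar size and a Kunitz domain that a polyclonal could recognise. However, it lacks the captured end.

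Could one of those ride down attached to sAPPα that has no KPI? In a native extract it might, since these proteins form dimers. Your heating in SDS should separate them, and substantial reassociation after dilution is unlikely. The two features should therefore belong to the same chain.

Immunoglobulin and proteins sticking to the beads should also appear in the control lanes, which are blank. The breadth of the band is unsurprising for a glycosylated protein with more than one splice form. Abundant sAPPα695 will be captured too, but it lacks KPI and usually runs somewhat lower, so it would mislead only if the polyclonal bound outside its intended domain.

That leaves the question of origin. Inhibitors and denaturation limit cleavage during extraction, although they cannot undo processing after death. Platelets in residual blood also carry this very form of APP. Those points would matter if you claimed that living neurons secreted it, but for a reference material, the molecule counts whichever cell made it.

I would conclude that these cortex samples contain KPI-bearing sAPPα, and go ahead with the tissue. Given the result you describe, I am quite confident of that, although it does not establish the amount, the cellular source, or whether the isoform is APP751 or APP770. If the polyclonal's specificity is not already documented, include a lane of recombinant sAPPα695, which should stay blank at a comparable load.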